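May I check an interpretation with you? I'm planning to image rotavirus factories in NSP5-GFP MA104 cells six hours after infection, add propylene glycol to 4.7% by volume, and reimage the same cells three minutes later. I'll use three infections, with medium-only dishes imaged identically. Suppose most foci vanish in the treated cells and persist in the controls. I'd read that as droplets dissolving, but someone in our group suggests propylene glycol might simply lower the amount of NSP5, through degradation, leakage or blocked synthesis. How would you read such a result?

Propylene glycol is a small diol that enters cells quickly and weakens the interactions holding condensates together. A focus looks bright because NSP5-GFP is concentrated there, so releasing it into the much larger cytoplasm makes the spot disappear without any protein being lost.

Could depletion do the same in three minutes? Blocking synthesis would only stop new protein arriving, leaving what had accumulated over hours. Degradation would have to destroy most of that pool, including the sturdy GFP, with a half-life of roughly a minute, which is implausible. Leakage could be fast, but it needs holes big enough for proteins, and this is a mild solvent at about 0.6 M, below concentrations commonly used to cryopreserve living cells. Even then, protein would have to leave the factories before it could leave the cell.

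So I'd read it as you do: the foci dissolve and their NSP5 disperses into the cytoplasm, as expected of liquid-like droplets. The persisting control foci take care of bleaching and handling.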